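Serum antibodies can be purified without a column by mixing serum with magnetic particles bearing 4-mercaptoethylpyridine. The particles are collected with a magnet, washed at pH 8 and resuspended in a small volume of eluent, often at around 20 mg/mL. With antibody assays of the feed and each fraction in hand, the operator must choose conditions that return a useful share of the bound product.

Most workers first try 50 mM acetate at pH 4, then acidify further if recovery disappoints. In dense suspensions, however, buffer strength and particle concentration can count for more. Dilute acetate may release under a fifth, whereas ten minutes in 0.5 M acetate, pH 4, at 20 mg/mL releases roughly three quarters, though less pure. Start there, and avoid thickening the slurry, which lowers release. Because laboratories report mixed outcomes, compare 0.05–1 M on your own loaded particles with an antibody-specific assay, and use the weakest adequate buffer.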